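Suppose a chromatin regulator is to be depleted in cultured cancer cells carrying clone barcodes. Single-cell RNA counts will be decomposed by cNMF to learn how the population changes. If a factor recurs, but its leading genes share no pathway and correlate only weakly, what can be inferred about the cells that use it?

Start from X ≈ UG, where X holds expression, U cell usages and G gene weights. Usage draws on many genes, so cells with different detected subsets can score equally. High usage therefore need not imply a shared state. Nor does weak coexpression imply noise, since either varied activation or a sparsely detected uniform rise can produce it. In ARID1A-depleted pancreatic cancer cells such a factor carries real biology; elsewhere that is an untested possibility.

Similarity must consequently be measured. Take median cell-cell Pearson correlations over the top 20 genes in the top 5% of usage-positive cells, and Spearman-correlate clones' median usage with their dispersion.

Noise also yields factors, so these scores need a baseline. Shuffling genes independently across cells preserves their distributions while destroying their associations. Shuffle 1,500 variable genes plus the factor's top 50, refit equally many factors 30 times, and rescore using the observed dispersions. With b of N null scores at least as extreme, P = (b + 1)/(N + 1), two-sided for similarity and one-sided for dispersion.

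Nonrandom structure could still be technical. Keep the factor unnamed, and accept it as biological when lower similarity and stronger coupling than the null are backed by independent data or clone-matched ATAC entropy.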